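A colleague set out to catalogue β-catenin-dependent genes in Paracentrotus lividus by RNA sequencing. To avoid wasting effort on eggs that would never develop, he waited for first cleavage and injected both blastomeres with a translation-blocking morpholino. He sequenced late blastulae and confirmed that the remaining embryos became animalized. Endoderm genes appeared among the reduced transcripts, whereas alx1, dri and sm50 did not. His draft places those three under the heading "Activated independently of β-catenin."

The heading should go, because this design leaves the earliest β-catenin in place. Translation surges at fertilization, and in P. lividus the first 20 minutes or so supply enough protein to switch on skeletogenic genes at approximately control levels by qPCR. First cleavage comes well after that, and a morpholino only prevents further synthesis. Sequencing counts the same transcripts, so greater depth will not recover the missed requirement. Animalization is no safeguard either, as it follows both early and late blocks.

He should prepare new libraries from eggs injected before fertilization, together with two-cell injections and matched controls from the same parents. Sampling at about 10 and 15 hours will separate activation from maintenance. Genes lost only in the egg-injected group belong under "Dependent, with brief production sufficient," and the skeletogenic genes should land there. An in situ for tbr would reveal pattern defects that bulk libraries conceal.

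The timing estimate derives from lightly replicated photorelease with a twofold cutoff, so his late injections may show modest reductions. The matched groups will let him check.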